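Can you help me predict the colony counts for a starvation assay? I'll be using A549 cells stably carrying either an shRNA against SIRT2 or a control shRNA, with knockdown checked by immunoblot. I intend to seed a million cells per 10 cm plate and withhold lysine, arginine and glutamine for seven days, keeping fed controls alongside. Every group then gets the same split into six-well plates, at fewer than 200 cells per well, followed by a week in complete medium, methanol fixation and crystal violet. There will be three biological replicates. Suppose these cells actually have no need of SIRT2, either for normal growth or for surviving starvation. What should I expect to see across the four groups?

If SIRT2 is dispensable, the obvious expectation is that starvation lowers colony numbers and the choice of shRNA makes no difference. The two fed groups should plate equally well. As a rough illustration, 150 cells per well at a plating efficiency of 40 to 70% would give about 60 to 105 colonies in each.

Both starved groups should give substantially fewer. A week without lysine, arginine and glutamine will halt proliferation, kill some cells and leave others slow to restart, so the colonies may also be smaller. The size of the drop is hard to predict. If the same split means the same dilution, it will include the growth that the fed cultures made during that week. If you replate equal numbers of viable cells, it will reflect only the survivors' ability to form colonies. Either way, both lines should fall by a similar proportion.

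What could undo this is an off-target effect of the hairpin. To separate the lines, it would have to suppress something that affects growth or starvation recovery strongly enough to show above replicate variation. That can happen with an individual shRNA, but nothing here points to it. Both lines share the burden of vector, selection and hairpin expression, and a general loss of fitness would show in the fed knockdown cells and largely cancel when you normalise each line to its own fed control. A starvation-specific off-target effect would be worth investigating if you found a difference, but it gives no reason to predict one.

So the straightforward expectation holds. You should see similarly high counts for fed control and fed knockdown cells, and similarly reduced counts for starved control and starved knockdown cells. The starved-to-fed ratios should agree within the scatter of your three replicates, even with clear SIRT2 depletion on the immunoblot.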